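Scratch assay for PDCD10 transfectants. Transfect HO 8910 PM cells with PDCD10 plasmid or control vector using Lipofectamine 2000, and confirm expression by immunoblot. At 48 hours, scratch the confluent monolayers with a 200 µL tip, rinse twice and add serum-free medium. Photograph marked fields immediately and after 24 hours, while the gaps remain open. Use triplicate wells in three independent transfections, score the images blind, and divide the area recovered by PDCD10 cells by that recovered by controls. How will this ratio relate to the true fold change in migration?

The ratio should be a reasonable estimate of the fold change in migration of the transfected population. A value of 1.5, for example, means that the PDCD10 monolayers advanced about 50% farther than the controls over 24 hours.

Faster division could inflate the ratio if PDCD10 cells produced many more cells than the controls during the measurement, but these conditions leave little room for that. Both monolayers start confluent, so any earlier growth advantage gives no head start in coverage. Crowding and serum withdrawal then slow division, and the assay lasts only about one normal cell cycle. Some cells will still divide, but this happens in both groups, and only the difference between them could bias the comparison. That contribution should be small beside the crawling of cells at the wound edge.

Because the gaps remain open, neither measurement is capped by complete closure, and the marked fields allow each area to be compared with its own starting image. Average the triplicate wells, calculate one ratio per transfection, and report the mean and spread of the three ratios.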